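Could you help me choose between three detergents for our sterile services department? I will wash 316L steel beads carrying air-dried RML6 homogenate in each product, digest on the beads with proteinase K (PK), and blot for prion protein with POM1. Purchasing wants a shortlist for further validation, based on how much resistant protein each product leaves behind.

Your shortlist depends on counting full-sized bands. On these beads, resistant protein survives PK as weaker bands without the familiar 6–8 kDa drop, so measuring only the smaller core could reward a poor detergent.

Give uninfected beads the same drying, detergent and digestion. This comparison identifies infected beads, though it hasn't been formally benchmarked against the shift. Confirm that PK clears uninfected beads and shifts free infected homogenate, repeating the digestion otherwise. Then count all surviving signal, shifted or not, and send the products leaving least for infectivity testing, since blank lanes cannot establish safety.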